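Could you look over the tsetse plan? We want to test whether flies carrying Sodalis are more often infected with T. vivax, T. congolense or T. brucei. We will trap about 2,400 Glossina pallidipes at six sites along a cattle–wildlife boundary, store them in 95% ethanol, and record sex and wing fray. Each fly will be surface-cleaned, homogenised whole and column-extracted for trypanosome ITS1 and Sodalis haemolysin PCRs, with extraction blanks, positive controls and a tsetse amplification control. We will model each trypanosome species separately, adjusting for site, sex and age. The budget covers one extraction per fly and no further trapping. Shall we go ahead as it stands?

With 2,400 flies, a prevalence of 5% would give 120 positives, enough to detect roughly a doubling of odds if Sodalis is reasonably common. T. brucei will probably be rarer and its estimate loose. Ethanol storage is suitable, your controls cover contamination and failed extractions, and the model includes the obvious confounders.

The harder issue is what a positive whole fly means. A tsetse takes tens of microlitres of blood every few days. From a host carrying a thousand to a hundred thousand trypanosomes per millilitre, that means tens to thousands of parasites, each with many ITS1 copies. Traps favour hungry flies, but parasite DNA can persist for days, and a small remnant is enough to amplify. Surface cleaning does nothing about this.

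As a guess, if a fifth of meals at this boundary come from infected animals and a quarter of those remain detectable, 5% of flies would test positive from feeding alone. That is comparable to plausible true prevalences of T. vivax and T. congolense, and well above that of mature T. brucei. Such positives could shrink a true doubling, from 5% to 10%, to an apparent 1.5-fold difference. Adjusting for age and site would not repair this, and homogenising destroys the anatomical information that could.

Most residual blood is in the abdomen, whereas T. vivax develops in the mouthparts, T. congolense matures there, and T. brucei reaches the proventriculus and salivary glands. Excluding the abdomen sacrifices midgut-only infections and part of the glands, but gives a much cleaner measure of established infection. Sodalis also lives outside the gut, although detection there may be less sensitive.

The risk of counting infected meals as infected flies is too large to homogenise them whole. Use your one extraction on the head, proboscis and thorax, keep the abdomens in ethanol, and frame the result as an association with advanced infection. First confirm that Sodalis calls agree between the two portions in a few dozen flies, paying for those extractions by processing slightly fewer overall.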